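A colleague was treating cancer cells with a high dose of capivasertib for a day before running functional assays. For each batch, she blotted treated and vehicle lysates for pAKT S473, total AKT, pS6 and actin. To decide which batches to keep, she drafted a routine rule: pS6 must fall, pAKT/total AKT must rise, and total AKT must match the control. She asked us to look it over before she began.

Our review asked her to delete the last condition. Prolonged exposure to ATP-competitive AKT inhibitors, such as 25–50 µM capivasertib for 24 hours, can deplete AKT protein. Her rule could throw out successful treatments and might favor weak ones. Her ratio is also unsafe alone, since halving total AKT doubles it without any gain in pAKT.

We advised dividing each band by actin, then dividing by the same quantity in matched vehicle. A batch should pass when actin is even and pS6 is reduced, with pPRAS40 or pGSK3β confirming inhibition. Lower total AKT should be permitted but never demanded, because some cells retain it.

About three independent pilots under her exact conditions would supply the cutoffs, which should accept treated samples, reject comparisons between vehicles, and be fixed before the functional assays. The pilots should also establish the direction of pAKT. It usually climbs, as with capivasertib, although decreases are reported in some settings. Finally, we suggested a parallel viability check, since fading of every band can reflect cell death as well as underloading or degradation.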